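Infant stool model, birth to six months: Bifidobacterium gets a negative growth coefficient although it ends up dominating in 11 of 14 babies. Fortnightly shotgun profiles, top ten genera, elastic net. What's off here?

Possibly nothing. With relative abundances, that coefficient is an intercept relative to a reference or the community, so a negative value needn't mean decline. It also trades off against interaction terms, which elastic net may use to explain the rise instead. Large changes in total load, likely after birth, may also distort growth coefficients more than interactions.

Simulate each baby from its first sample. If Bifidobacterium takes over in roughly the right babies, the model works for composition. Then bootstrap by baby and vary the penalty, leaving the sign uninterpreted if it flips.

If the simulations fail, check that you undid predictor centring and scaling, then test your pseudocount and add breastfeeding, solids and antibiotics as covariates. Fortnightly sampling can also miss the bloom, leaving mostly plateau and decline to fit. For actual growth rates, you'd need total loads, such as qPCR per gram, and denser early sampling. If loads divided by their mean have variance near or above 1, distrust even stable relative growth coefficients.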